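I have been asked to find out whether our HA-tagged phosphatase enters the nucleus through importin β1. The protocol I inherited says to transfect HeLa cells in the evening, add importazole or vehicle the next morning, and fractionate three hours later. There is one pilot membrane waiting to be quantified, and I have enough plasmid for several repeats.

The phosphatase comes from a freshly transfected plasmid, and that matters. Three hours of importazole can shrink the whole pool of such a protein, weakening even the cytosolic band during a real block. I'll add a non-nuclear HA construct with the same promoter to gauge that decline. After correcting for loading, I'll claim dependence only if the nuclear percentage loss repeatedly exceeds the cytosolic loss, with no similar nuclear loss in the control. The decline isn't seen everywhere, and my two proteins could respond differently, so both get whole-lysate blots with and without drug.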